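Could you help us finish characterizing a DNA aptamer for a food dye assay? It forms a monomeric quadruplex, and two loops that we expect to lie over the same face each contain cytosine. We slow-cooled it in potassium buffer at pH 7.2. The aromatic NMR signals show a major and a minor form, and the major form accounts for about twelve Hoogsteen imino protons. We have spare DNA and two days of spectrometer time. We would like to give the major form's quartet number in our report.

Spend most of that time following one folded sample across pH. If your cytosines pair against an outer quartet, their uptake and release of a proton can wipe out all four of its imino signals near neutrality. Twelve visible protons could therefore mean either three quartets or four. A cold spectrum would not settle it, because loop motion can continue even below freezing.

1. Find a preparation rich in your major form. Compare fast and slow cooling on spare aliquots at about pH 5.8 and 7.2. Begin with 20 mM potassium phosphate and 30 mM KCl, since extra salt can add broad background after an acidic quench.
2. Take the best sample through approximately pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, measuring at 25 °C. The acidic points matter most. Never reanneal along the way, or you will change the mixture.
3. Check the major-to-minor ratio from resolved aromatic peaks each time. Iminos that come and go against a persistent fingerprint suggest local exchange, while a fresh peak set suggests refolding.
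4. Choose the spectrum with the most complete imino intensity, likely below pH 6. Treat alkaline data as support, since solvent exchange removes signals there too.
5. Compute A/(4a), with A the major form's summed Hoogsteen imino area and a its average resolved single-proton area. One peak may contain an entire quartet.
6. Compare that form's cytosine H5–H6 TOCSY cross-peaks with its number of cytosines. Too few indicates exchange or overlap. Guanine H8 shifts that move with pH, sometimes by over 0.15 ppm, help locate the affected layer.
7. Verify every quartet by cyclic H1–H8 NOEs at your chosen pH, adding site-specific nitrogen-15 labels for overlaps.

This behavior is sparsely documented and its mechanism is inferred, so your aptamer may show no loss at all. Apply the acidic count to your assay conditions only if step 3 shows that the fold held.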